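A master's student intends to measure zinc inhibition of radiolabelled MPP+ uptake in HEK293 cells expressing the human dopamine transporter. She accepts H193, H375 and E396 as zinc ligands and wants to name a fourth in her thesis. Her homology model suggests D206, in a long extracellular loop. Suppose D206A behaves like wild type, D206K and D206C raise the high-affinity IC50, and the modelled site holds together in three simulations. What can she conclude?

**Question 1. How should she obtain curves that can be compared?**

She first checks surface expression and basal transport for every construct. She then titrates 0–10 mM zinc chloride with a 5-minute preincubation, running wild type and the known-ligand mutant H193K in parallel. At each concentration she calculates:

Percent activity = 100 × (uptake − nonspecific uptake) / (uptake without zinc − nonspecific uptake).

She fits one or two components to distinguish high-affinity from background inhibition, expecting H193K to lack a resolvable high-affinity component. Potency and maximal inhibition get separate columns, and no IC50 is presented as a binding constant.

**Question 2. Would the supposed results make D206 the fourth ligand?**

No. It is tempting to count two responsive mutants against one silent mutant, and to explain the silence by water filling the gap. But in this system, lysine and cysteine at D206 reduce zinc potency severalfold even though the residue probably makes no contact with the metal. Cysteine also deepens maximal inhibition. Neither substitution grossly reduces expression or transport, so passing those controls does not establish contact. Possible explanations are that lysine's positive charge repels zinc from a distance and that cysteine supplies a new thiol contact. The simulations add no confirmation, because a wrongly built loop can remain stable.

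**Question 3. What should decide the assignment?**

Results differ between labs, so she should check the distances herself in the zinc-bound cryo-EM structure. About 2–2.5 Å supports coordination, even at a position that tolerates alanine. She should expect roughly 15 Å for D206, with D191 joining the three accepted ligands. The structure represents a single inhibitor-bound, outward-open state, but it outweighs her modelled loop. She should leave D206 off the ligand list, revise the model, and test D191A for weakening or loss of high-affinity inhibition.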